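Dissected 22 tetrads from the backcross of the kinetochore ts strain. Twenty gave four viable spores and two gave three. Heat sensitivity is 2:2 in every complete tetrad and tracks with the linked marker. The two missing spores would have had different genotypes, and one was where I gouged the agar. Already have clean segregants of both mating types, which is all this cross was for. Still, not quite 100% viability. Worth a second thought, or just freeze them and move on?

Freeze them and move on. You recovered 86 of 88 spores, about 98%, which is as good as a healthy wild-type cross usually gives. One loss has an obvious mechanical explanation, and the other is ordinary background.

A real problem would show up as many incomplete tetrads, or deaths concentrated in one genotype. You have neither, and 2:2 segregation with the marker is just what you'd expect from a single locus causing the heat sensitivity.

Save two or three independent segregants of each mating type, plus a wild-type sibling as a matched control. Grow them at the permissive temperature and freeze them promptly at -80°C in 15% glycerol, since kinetochore mutants can pick up extra chromosomes or suppressors with prolonged passaging.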